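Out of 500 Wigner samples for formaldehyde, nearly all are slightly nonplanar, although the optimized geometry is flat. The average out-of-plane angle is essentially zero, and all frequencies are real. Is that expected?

Yes, that is expected. The out-of-plane wag has zero-point motion, so its Wigner distribution is a Gaussian centered on the flat geometry. Almost every sample is therefore slightly bent, while positive and negative angles cancel in the average. The real frequencies confirm that the planar structure is a minimum.

Use the samples as they are. Flattening them would remove real motion, including the distortion that lends intensity to the symmetry-forbidden S1 absorption. For an optional check, the variance of the mass-weighted wag coordinate should be close to ħ/(2ω) at 0 K, with about 6% sampling error for 500 points.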